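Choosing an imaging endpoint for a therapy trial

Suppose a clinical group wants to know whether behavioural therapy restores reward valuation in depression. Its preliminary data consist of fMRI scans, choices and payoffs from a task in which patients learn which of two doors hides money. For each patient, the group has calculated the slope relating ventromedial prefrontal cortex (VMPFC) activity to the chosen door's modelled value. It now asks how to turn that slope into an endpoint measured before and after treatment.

Slopes of this kind emerge while two things develop together: a door acquires value, and the patient grows sure that it is the right one. VMPFC activity correlates with both. A therapy that altered only confidence signals could therefore appear to repair valuation, and the trial would endorse the wrong mechanism.

The endpoint must separate these explanations from the first visit onward. Have patients judge every choice before the door opens, giving a 50–100% probability that it was the better one. These judgements cannot be recovered from the preliminary payoffs or from accuracy.

Standardise the judgements and the chosen values as z-scores within each patient's runs, across conditions. Let both modulate the same cue regressor, with serial orthogonalisation off, and extract both coefficients from an independent VMPFC mask. Use change in the adjusted value coefficient, compared between trial arms, as the valuation endpoint. Report the confidence coefficient beside it.

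Before committing, pilot the revised task to see whether value survives adjustment and how strongly the predictors correlate. Heavy overlap makes an imprecise endpoint. Asking for judgements may itself alter VMPFC activity, so conclusions may not transfer to the unrated version.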